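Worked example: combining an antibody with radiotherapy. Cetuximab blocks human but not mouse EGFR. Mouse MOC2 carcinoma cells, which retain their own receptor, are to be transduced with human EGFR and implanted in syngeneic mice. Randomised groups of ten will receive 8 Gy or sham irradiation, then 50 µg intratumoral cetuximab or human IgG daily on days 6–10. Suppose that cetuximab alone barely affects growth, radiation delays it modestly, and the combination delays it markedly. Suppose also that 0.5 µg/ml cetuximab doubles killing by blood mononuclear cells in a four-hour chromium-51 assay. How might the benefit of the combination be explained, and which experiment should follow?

The first thing I'd weigh is whether cetuximab harms or radiosensitises these cells directly, as it can in human carcinomas. That would require them to depend on the introduced receptor for survival or repair. MOC2 grew without it and retains mouse EGFR, which cetuximab leaves working, so such dependence is unlikely. Your antibody also starts on day 6, whereas most radiation-induced DNA breaks are repaired within a day. The human receptor is probably serving mainly as a tag.

Your chromium result fits that reading, since extra killing by mononuclear cells within four hours is typical of NK-mediated antibody-dependent cytotoxicity, although it doesn't establish that this happens in the tumour.

The likeliest explanation is that radiation recruits effector cells and makes surviving tumour cells more susceptible, allowing cetuximab-directed killing that is too weak to matter alone. Next, repeat radiation plus cetuximab or human IgG, each with NK depletion (anti-NK1.1) or isotype control, and confirm depletion by flow cytometry. I'd expect depletion to remove most of the added benefit, leaving roughly the delay from radiation alone.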